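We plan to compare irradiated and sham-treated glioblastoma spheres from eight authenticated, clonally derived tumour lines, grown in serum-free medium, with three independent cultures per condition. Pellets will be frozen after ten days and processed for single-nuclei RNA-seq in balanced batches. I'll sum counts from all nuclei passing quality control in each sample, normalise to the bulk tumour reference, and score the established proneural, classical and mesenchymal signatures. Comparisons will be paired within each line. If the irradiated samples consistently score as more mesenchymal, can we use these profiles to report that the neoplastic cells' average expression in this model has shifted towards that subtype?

The claim concerns average expression in neoplastic cells, so the first issue is what contributes to the summed counts. In patient tissue, macrophages and other stromal cells can raise a mesenchymal score without any change in tumour cells. Authenticated, clonally derived lines contain no such populations, which removes that explanation. Serum cannot be driving the shift, and the medium's growth factors are common to both arms.

Processing comes next. Freezing and nuclear isolation discard cytoplasmic RNA and favour long, intron-rich transcripts, so these profiles will differ systematically from a bulk tumour reference. That could distort an absolute subtype call. Here, however, both arms undergo the same processing and use the same reference, so the offset largely cancels within each line. Balanced batches keep processing day from masquerading as treatment, and frozen pellets avoid the stress response induced by warm enzymatic dissociation.

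Irradiation itself kills some cells, arrests others and induces inflammatory and senescence programmes that overlap with the mesenchymal signature. A higher score could therefore reflect selective survival, altered expression within cells, or both. Those alternatives would matter for a claim of stable cell conversion, but each is a real change in the average expression of the population present at day ten.

Quality control will exclude dying cells, and summing counts gives more weight to RNA-rich nuclei, including enlarged irradiated ones. Both are ordinary properties of a pooled expression profile, and neither introduces a non-neoplastic signal. Replication is also adequate, since three cultures estimate variation within each condition and eight paired lines test whether the direction is reproducible.

A consistent increase is therefore unlikely to be an artefact of cell contamination or processing. The profiles can be used as planned to report that average neoplastic-cell expression in this model shifted towards the mesenchymal subtype after irradiation.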